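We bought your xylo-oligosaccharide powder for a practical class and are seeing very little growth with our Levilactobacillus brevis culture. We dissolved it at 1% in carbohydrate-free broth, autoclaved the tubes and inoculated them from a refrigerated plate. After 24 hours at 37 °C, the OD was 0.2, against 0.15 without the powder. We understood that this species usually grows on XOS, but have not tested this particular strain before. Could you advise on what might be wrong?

My best bet is a slow start, because cells from a refrigerated plate can lag badly and L. brevis generally prefers 30 °C. Subculture a fresh colony twice in MRS at 30 °C, wash the cells in saline and inoculate to an OD of 0.05. Read at 24, 48 and 72 hours, mixing first because the cells settle.

The broth may also be inadequate, so use sugar-free MRS at pH 6.2 to 6.5, without meat extract if background growth is high. Autoclaving sugars in broth can produce inhibitory browning products, so add the XOS afterwards from a 10% stock passed through a 0.22 µm filter.

To separate the causes, compare no sugar, 1% xylose, 1% XOS and both sugars together. Xylose is a better control than glucose, on which this species can grow poorly without air. Failure on xylose points to the culture or broth, while growth on xylose but not the mixture suggests inhibition, in which case please send us the lot number.

If only the tubes containing xylose grow, your strain probably cannot use this XOS well, and I would switch to one with documented XOS growth. For the class, adding bromocresol purple gives students an easy yellow readout of acid production.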